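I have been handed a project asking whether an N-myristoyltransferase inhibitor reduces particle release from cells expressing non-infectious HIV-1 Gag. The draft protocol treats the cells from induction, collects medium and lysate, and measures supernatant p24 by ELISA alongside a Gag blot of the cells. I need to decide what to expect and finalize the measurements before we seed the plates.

I need to ask what the ELISA will count. It detects both soluble and particle-associated antigen, and Gag that fails to assemble may still leave the cell. In macrophage-like cells, I should expect total p24 to rise, perhaps threefold, even as particles become undetectable. With only lysate and ELISA, I would mistake that for more efficient budding. The essential addition is a separate measurement of pelleted Gag.

1. I will choose a dose that lowers incorporation of a clickable myristate analog without lowering viability. Dying cells release Gag, and the margin may be only twofold.
2. I will clear the medium at 3,000 g for 10 minutes and keep an aliquot for the ELISA, labeled "total supernatant p24".
3. I will spin the remainder through 20% sucrose at roughly 120,000 g for one hour at 4°C, then blot equal proportions of each pellet for Gag.
4. I will divide treated by matched vehicle for total, pelleted and cellular Gag. Ratios above one, below one and near one, respectively, point to blocked assembly with soluble release.

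An empty pellet needs checking. Spiking treated medium with vehicle supernatant should restore the band. Adding 1% NP-40 to particle-containing medium before spinning will test whether pelleting depends on membranes. Proteasome inhibition will test whether degradation explains the loss, though I don't expect it to restore particles. By imaging, I should see the loss of Gag clusters that colocalize with CD81.

Soluble release is an inference and its route is unknown, so I will also assay the layer above the cushion. The threefold estimate rests on one engineered, protease-deficient line. Infected primary macrophages may hold less Gag after treatment, so their p24 need not rise. Because the drug also affects host proteins, I won't assume the same increase for myristoylation-site mutants or other assembly inhibitors.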